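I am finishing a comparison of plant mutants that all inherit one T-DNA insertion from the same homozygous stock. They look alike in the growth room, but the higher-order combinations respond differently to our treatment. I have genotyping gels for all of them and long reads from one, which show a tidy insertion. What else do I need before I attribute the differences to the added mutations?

Sequence the others too, from the seed generation you treated. One homozygous stock can harbour different large rearrangements beside an insertion, invisible on your gels and in routine growth, so one tidy line cannot certify its relatives.

Assemble each line's locus separately from long reads. Across several hundred kilobases on each side, divide windowed depth by the genome-wide median. In diploids, roughly 1 is normal, while 1.5 or 2 suggests a heterozygous or homozygous duplication. Test any variant for cosegregation, and confirm the response with an independent allele of the shared gene.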